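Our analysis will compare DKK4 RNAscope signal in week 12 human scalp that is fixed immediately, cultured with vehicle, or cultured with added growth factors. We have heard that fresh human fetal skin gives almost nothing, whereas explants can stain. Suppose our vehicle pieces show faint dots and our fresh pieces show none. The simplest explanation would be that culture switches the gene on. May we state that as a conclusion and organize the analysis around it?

We may offer it as the likely explanation, but it is unproven and will not be a conclusion. What can be said outright is that week 12 scalp stains weakly after 20 hours without added WNT, and much more strongly with WNT3A plus RSPO2. Uncultured fetal placodes are essentially blank, even though RT-PCR finds the transcript in uncultured skin. That blank is secure in week 14 torso and less certain in scalp this young, so our fresh pieces need their own assessment.

We will co-stain those pieces for DKK4 and EDAR, and compare signal in EDAR-positive placodes with a negative control probe. They alone will determine our statement about native expression. Using vehicle explants as the baseline could credit normal skin with signal acquired after dissection.

Pieces given 250 ng/mL WNT3A and 500 ng/mL RSPO2 for about 20 hours will validate the probe. If they stain and the supposed pattern holds, we will report native DKK4 as below in situ detection in week 12 scalp, and describe the vehicle signal separately as probably caused by culture.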